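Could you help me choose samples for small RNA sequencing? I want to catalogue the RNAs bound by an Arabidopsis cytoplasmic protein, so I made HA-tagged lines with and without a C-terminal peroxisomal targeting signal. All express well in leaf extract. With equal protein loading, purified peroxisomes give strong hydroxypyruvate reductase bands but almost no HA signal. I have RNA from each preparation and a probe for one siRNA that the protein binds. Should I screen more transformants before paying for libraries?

Probe that RNA before screening any more plants. An HA-tagged carrier can deliver cargo efficiently while being barely detectable in peroxisomes, even with an antibody against the protein itself. Its band reflects survival and retention as well as import, so selecting on it could eliminate useful lines.

1. Blot for the known siRNA in peroxisomes from targeted and untargeted lines, purified in parallel, across biological replicates.
2. Confirm that both lines contain the siRNA in total extract and give comparable marker recovery.
3. Sequence any line whose peroxisomes accumulate it only with the signal, alongside the untargeted control. If neither cargo nor fusion is detectable, import is unproven, and the C-terminus may be buried.
4. Blot the fusion separately with more peroxisomal protein than you use for the marker. Choose the amount from a loading series and report both loads.

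Before assigning new RNAs to your protein, check by immunoblot or mass spectrometry for other RNA-binding proteins that could have carried them in. Evidence for the weak band effect is limited, so test each fusion.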